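A faint band suggests that cells contain little of a protein. Yet after standard doses of the crosslinker DSP, a fragment of the protein FMRP is scarce in cleared extract because most is in the discarded pellet, probably linked into large networks.

In general, altering a molecule can change which side of a separation it lands on.

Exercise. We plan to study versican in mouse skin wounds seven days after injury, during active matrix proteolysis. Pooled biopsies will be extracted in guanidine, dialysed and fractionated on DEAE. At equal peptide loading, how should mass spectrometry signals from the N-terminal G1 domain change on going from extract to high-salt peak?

Solution. Again, some of the target is altered before a separation and may follow the waste. Cleavage corresponds to crosslinking, and early fractions to the pellet: G1 freed from its charged glycosaminoglycan chains elutes too soon, so wounds could appear misleadingly low in G1. Unlike a crosslinker dose, however, cleavage within tissue cannot be turned down at the bench.

In aneurysmal aorta, G1 signal actually falls on enrichment. Suspect the same in wounds, although slight cleavage could permit a gain. The ratio is roughly G1 recovery divided by total protein recovery, so keeping 5% and 10% respectively would halve it. Run extract and peak side by side, blot early fractions for the G1 fragment versikine, and use unfractionated extract for total extractable G1.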